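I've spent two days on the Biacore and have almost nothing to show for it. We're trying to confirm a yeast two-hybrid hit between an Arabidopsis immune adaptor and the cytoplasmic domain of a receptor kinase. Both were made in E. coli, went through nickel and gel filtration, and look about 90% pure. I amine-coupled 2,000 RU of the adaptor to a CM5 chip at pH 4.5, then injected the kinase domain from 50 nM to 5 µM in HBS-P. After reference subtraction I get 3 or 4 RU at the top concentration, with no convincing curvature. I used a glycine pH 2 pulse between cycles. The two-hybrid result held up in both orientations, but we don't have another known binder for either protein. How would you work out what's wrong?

I'd suspect a dead surface first. Coupling at pH 4.5 can unfold the adaptor or block its binding site, and pH 2 pulses may finish it off. With similarly sized partners, full occupancy would give around 2,000 RU, so 3 or 4 RU is effectively nothing.

Use a fresh surface and capture 500 to 1,000 RU through a biotinylated AviTag, or a His tag if the analyte has none. Run single-cycle injections without acid, up to 20 to 50 µM if solubility allows, and try both orientations. Check the raw reference trace too, since sticking there can cancel real binding.

Next most likely is the kinase's phosphorylation state, as plant receptor kinases often autophosphorylate heavily in E. coli. Check by intact mass or Phos-tag gel, then compare untreated, phosphatase-treated and Mg/ATP-incubated protein. Either partner could also be misfolded, so look for a cooperative melt by DSF.

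Before booking more Biacore time, do a quick pull-down with those kinase forms at 10 to 20 µM, using brief washes and a beads-only control. Binding there points to the chip, although a negative won't exclude a weak interaction. If both methods stay blank with folded proteins, try co-IP or split luciferase in Nicotiana benthamiana, because the pair may need a membrane or another partner.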